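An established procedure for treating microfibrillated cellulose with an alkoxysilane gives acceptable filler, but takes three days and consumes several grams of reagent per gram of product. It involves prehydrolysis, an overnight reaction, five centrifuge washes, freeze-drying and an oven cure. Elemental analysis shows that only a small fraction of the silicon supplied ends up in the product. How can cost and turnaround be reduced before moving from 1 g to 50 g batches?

Use much less silane and cure before washing. In the usual acidic bath, little bonds to cellulose until it is dried and heated, so your five washes probably discard most of the reagent.

1. Run 1 g trials at 0.1, 0.25 and 0.5 g of silane per gram of dry cellulose, alongside the existing method.
2. Use the highest solids content that mixes well, typically 2 to 3%, so less silane stays in the liquid.
3. Prehydrolyse for 30 to 60 minutes at pH 4 to 5 (aminosilanes need no acid), then mix with the fibrils for two hours.
4. Freeze-dry without washing, and cure at 110 °C for one to two hours.
5. Wash twice with ethanol on a filter and vacuum-dry. Evaporate some final filtrate to check for residue.

Choose the lowest dose that matches your current filler's dispersion and composite properties, since silicon content also counts self-condensed silane. If curing first causes hard aggregates, return to washing first, but try two washes. If you wash first with a quaternary ammonium silane, react near pH 8 for 24 hours, since at pH 4 almost all of it can wash out, probably because it condenses too slowly. The higher pH can also form aggregates and may not suit low doses or other silanes, so check dispersion and silicon content after an ethanol wash.

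Freeze-drying will probably limit turnaround, because 50 g at 2% carries about 2.5 litres of liquid. Filter to 10 to 15% solids, remove any alcohol your dryer cannot handle, and freeze in layers under 1 cm. Filtering loses some silane, so confirm the dose on a 10 g batch before scaling fully.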